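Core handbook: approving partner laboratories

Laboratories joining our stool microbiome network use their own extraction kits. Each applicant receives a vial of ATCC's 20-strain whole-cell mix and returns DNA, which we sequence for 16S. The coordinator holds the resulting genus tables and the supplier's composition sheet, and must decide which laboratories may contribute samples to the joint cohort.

1. Have every laboratory extract this mock and another supplier's in duplicate, because the ATCC product can show roughly fivefold excess Bacillus despite competent extraction.

2. Compare genus shares with normalized products of cell fraction and 16S copy number, since reads count gene copies.

3. If everyone severely skews one mock alike but recovers the other, report both and base approval on the recovered one. Otherwise, you could reject sound laboratories.

4. Check the anomaly with qPCR or another lot, because evidence is limited and lots may differ.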